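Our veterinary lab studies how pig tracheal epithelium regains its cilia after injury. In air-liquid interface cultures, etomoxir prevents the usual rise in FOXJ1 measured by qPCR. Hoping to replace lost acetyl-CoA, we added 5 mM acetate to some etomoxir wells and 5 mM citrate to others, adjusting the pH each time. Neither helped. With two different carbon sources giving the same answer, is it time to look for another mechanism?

Both could have failed for the same reason: either supplement can block airway differentiation by itself at 5 mM, even if it supplies acetyl-CoA. Feedback on fatty acid oxidation is one untested explanation. The evidence is narrow and varies by lab, so find out what happens in pig cells.

For each supplement, run vehicle (V), etomoxir (I), supplement only (S), and both (B) in three or more independent cultures. Match sodium and pH, and include day 0. Using mean log FOXJ1 expression, first calculate (S − I)/(V − I). This is roughly the most rescue you could see. If it is near zero, your observed rescue, (B − I)/(V − I), cannot settle the question. Look for a lower, tolerated dose before paying for metabolite assays.

Also inhibit SLC25A1 and ATP citrate lyase separately, without etomoxir, from airlift until controls ciliate. Reduced ciliation in healthy cells would fit a cytosolic shortage. If cilia appear normally, confirm that histone acetylation fell and try knockdown or the lyase inhibitor BMS-303141 before moving on. These tests leave mitochondrial acetyl-CoA unexamined.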